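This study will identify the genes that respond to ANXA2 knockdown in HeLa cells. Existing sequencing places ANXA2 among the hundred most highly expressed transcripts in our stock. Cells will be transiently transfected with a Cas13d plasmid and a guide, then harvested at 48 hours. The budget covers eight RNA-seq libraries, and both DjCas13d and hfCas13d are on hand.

Target abundance, rather than RNA integrity or marginally stronger knockdown, will determine the enzyme. Since ANXA2 falls within the top 5%, we will compare four targeting with four non-targeting hfCas13d libraries. Abundant targets can drive DjCas13d to cleave unrelated RNAs, altering hundreds of genes without visible rRNA damage. Comparable depletion with hfCas13d usually alters far fewer.

Published experience is mixed, so we will first measure a co-expressed, untargeted fluorescent reporter at 48 hours. Reproducibly lower signal with targeting than non-targeting guides will flag collateral cleavage. Principal hits will require confirmation without Cas13.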